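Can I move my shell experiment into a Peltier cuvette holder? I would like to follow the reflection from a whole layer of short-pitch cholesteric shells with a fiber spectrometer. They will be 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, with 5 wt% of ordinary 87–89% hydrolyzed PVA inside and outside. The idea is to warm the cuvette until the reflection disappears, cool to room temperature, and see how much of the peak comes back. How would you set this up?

Change the PVA before you make the shells. With 5 wt% of the 87–89% grade, shells of your mixture survive heating and then burst within seconds of cooling from isotropic back to cholesteric. A cuvette takes them through the same transition as a microscope stage does, so your final spectrum would come from the remains of broken shells. With 98% or 99+% hydrolyzed PVA, they stay intact. Buying longer chains of your present grade will not help, because the outcome follows hydrolysis at both low and high molar mass.

The switch comes with two things to plan for. The focal conic domains that normally form near clearing will be largely or entirely suppressed. Also, the color returns with an irregular texture, so do not read a changed peak as a count of lost shells.

Here is the procedure.

1. Dissolve PVA at 5 wt% in hot water. Use either 98% hydrolyzed material of 13–23 kg/mol or 99+% material of 85–124 kg/mol, and use it for both the inner and the outer phase.
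2. Measure the clearing range of your liquid crystal mixture, since it sets the remaining temperatures.
3. Produce the shells while the mixture is cholesteric, warming it if necessary to about 10 °C below clearing.
4. Anneal them for about 12 hours at the production temperature.
5. Load the cuvette and take the starting spectrum at 25 °C.
6. If clearing begins near 48.5 °C, start with a program of 5 °C/min to 43 °C, 1 °C/min to 45 °C, and 0.3 °C/min to 50 °C. Shift these temperatures to suit your measured range, and go by the temperature of the liquid, which lags behind the holder.
7. Once the shells are fully isotropic, cool at 3 °C/min to 25 °C and record the recovered spectrum with the fiber in the same position.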